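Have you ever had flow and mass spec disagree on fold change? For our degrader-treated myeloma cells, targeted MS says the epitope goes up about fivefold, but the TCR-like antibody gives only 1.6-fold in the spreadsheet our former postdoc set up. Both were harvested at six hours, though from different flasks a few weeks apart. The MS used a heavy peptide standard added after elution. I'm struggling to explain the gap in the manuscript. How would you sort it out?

My first suspect is background in the flow calculation, so check whether the spreadsheet subtracts it before dividing. TCR-like antibodies often give little specific signal. With a background of 85, readings of 100 and 160 look like 1.6-fold but are fivefold after subtraction. Recalculate from the raw medians, ideally using stained antigen-knockout cells with the same HLA, since an isotype misses cross-reactivity with other peptides. If vehicle barely clears background, flow cannot give a reliable fold change.

If the spreadsheet also divides by total HLA or the presenting allotype, report that total separately instead. Extra peptide from an abundant antigen with a strong epitope can raise its allotype's surface level, shrinking the ratio. That may not happen in myeloma cells, so check whether the total moved.

Next is MS recovery. A standard added after elution doesn't correct for losses during lysis and immunoprecipitation. Check whether unrelated HLA peptides also rose, if you measured any, and whether the vehicle peak was above the quantification limit.

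The cultures may also have differed. To settle that, split one harvest between both assays, in three independent experiments, and spike heavy peptide-loaded HLA complexes into the lysate. A peptide-pulsing titration will show whether the antibody responds across the relevant range.

A remaining gap could be real, because MS includes intracellular complexes while flow sees only the surface. If you can't repeat it, report both values as agreeing in direction, and state that they came from separate cultures, measure different pools and were not corrected for immunoprecipitation recovery.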